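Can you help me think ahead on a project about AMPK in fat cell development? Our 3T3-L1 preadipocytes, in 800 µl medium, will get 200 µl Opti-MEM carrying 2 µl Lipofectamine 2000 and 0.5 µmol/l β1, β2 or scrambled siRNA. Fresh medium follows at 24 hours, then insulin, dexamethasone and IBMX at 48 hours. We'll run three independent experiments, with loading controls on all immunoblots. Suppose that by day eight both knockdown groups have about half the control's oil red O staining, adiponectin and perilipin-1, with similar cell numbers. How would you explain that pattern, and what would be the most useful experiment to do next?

Lipid, adiponectin and perilipin-1 falling together at similar cell numbers indicates weaker differentiation, beyond a simple change in fat storage or cell survival. The β subunits scaffold AMPK and stabilise its α and γ subunits, so removing either could shrink the functional kinase pool.

The scrambled control shares the lipid exposure, medium changes and final siRNA concentration of 100 nmol/l, so general transfection stress should largely cancel. Sequence-specific off-target effects do not cancel, and this dose is high enough to produce them. However, two different siRNAs would each have to halve differentiation by accident, or the scrambled sequence would have to double it. Both are less likely than a shared effect on AMPK, although each isoform still rests on a single reagent.

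A second concern is that the two knockdowns may differ from control in more than the named subunit. One siRNA could also reduce the related isoform, and each could remove a different share of total AMPK. Equal phenotypes therefore need not mean equal isoform contributions. Day-eight blots cannot settle this, since silencing may have faded and the control contains more mature adipocytes, whose subunit expression may differ because of differentiation itself. This limits the isoform interpretation without undermining the differentiation defect.

The likeliest explanation is that full adipogenesis needs sufficient AMPK, with neither β isoform fully compensating at its natural abundance. The most useful next experiment is a cross-rescue, giving each knockdown siRNA-resistant β1, β2 or empty vector at near-normal expression, alongside scrambled and mock controls. Both β proteins, total α and total AMPK activity should be measured at induction and around day two, followed by the same day-eight readouts. Rescue by either isoform would indicate a requirement for total AMPK, rescue only by the matching isoform would indicate distinct roles, and no rescue despite restored activity would point to off-target effects.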